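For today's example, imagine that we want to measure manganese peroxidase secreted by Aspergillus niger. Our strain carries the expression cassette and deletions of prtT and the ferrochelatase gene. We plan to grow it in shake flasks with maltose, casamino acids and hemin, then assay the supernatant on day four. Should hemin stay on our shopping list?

Recall when heme can be a needless expense. In a ΔprtT strain that makes its own, soy or milk can raise this enzyme's activity as much as hemoglobin does. Labs get different results, so there you would check those proteins against hemoglobin and fresh hemin.

Now look at our genotype. Without ferrochelatase, this fungus cannot insert iron to finish making heme. No amount of heme-free protein can replace the missing cofactor. We therefore buy the hemin, supply it as planned, and subtract the background from the untransformed host in the same medium.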